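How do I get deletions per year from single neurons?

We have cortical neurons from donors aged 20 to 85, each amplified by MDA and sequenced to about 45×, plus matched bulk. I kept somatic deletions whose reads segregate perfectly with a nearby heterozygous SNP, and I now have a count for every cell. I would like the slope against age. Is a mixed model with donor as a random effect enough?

The words "segregate perfectly" matter more than the model. Aligners misplace or misclip some junction reads, making them resemble reference, so your filter probably discards around 30% of real deletions. Rebuild the response variable first.

Reassign reads against each breakpoint's clipped consensus. Require two deletion reads, permit one non-supporting read on their haplotype, and permit no deletion reads on the opposite one. Drop candidates that are germline, lack informative bulk coverage, have over 40% inverted supporting pairs, or contain SNPs averaging over 10% minor allele fraction.

That leniency admits extra chimeras, so calibrate every neuron. Let T(c) be the number of candidates with c supporting reads divided by the number of positions with c phaseable reads. Fit T(c) = k1 + E(c), where E(c) = k2·exp(−k3(c−2)), with nonnegative parameters. Keep calls from the lowest threshold at which ΣE/ΣT, summed upward, is below 0.1. Exclude neurons with failed or nondecaying fits.

Then give your mixed model k1 scaled to the genome. Raw counts cover only the phaseable portion, roughly a quarter, which varies between cells.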